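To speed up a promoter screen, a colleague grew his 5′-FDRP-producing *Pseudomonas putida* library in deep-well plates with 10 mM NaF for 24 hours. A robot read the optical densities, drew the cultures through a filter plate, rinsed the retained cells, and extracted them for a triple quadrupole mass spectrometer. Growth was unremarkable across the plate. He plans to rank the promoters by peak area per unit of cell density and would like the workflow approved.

The robot probably sent most of the product to waste. Under these conditions, 5′-FDRP collects mainly in the culture liquid, whether cells are harvested by filter or by centrifuge. Its charge is no guarantee of retention, because fluoride can compromise membranes in wells that grow perfectly well. His ranking could therefore reflect retention more than production.

He should rerun the screen with a collection plate under the filter and catch the rinse in a second plate. The filtrate needs standards prepared in spent nonproducer medium and extending below 1 µM. Spiking spare filters of cells before extraction will give the extraction recovery.

For filtrate, rinse, and extract, he should multiply concentration by volume, divide by recovery, and scale to the same culture volume. Promoters should be ranked on the sum per unit of dry weight.

A companion plate can test membranes with propidium iodide, comparing density-normalized fluorescence for NaF, equimolar NaCl, and no added salt in producers and nonproducers. Fluoride-specific staining would show damage without excluding an exporter. The exact split is poorly known, so he should measure it for each construct.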